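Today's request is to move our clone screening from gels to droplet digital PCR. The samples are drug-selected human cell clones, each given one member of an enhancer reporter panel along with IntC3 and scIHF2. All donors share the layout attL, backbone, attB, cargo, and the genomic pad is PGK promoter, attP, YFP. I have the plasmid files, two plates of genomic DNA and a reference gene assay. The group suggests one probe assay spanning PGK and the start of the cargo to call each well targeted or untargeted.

A droplet assay only counts the short junction I design it for, so the predicted structure matters more than anything about the instrument. The suggested assay assumes that attP reacts with attB. These donors also contain attL, which IntC3 favours, and the backbone comes along. That would put my primers kilobases apart, and I would report targeted wells as zeros.

First I will build the reference by opening each circle at attL. Since POP′ and BOP′ exchange to give POP′ and BOP′ again, I expect flank, PGK, attP, backbone, leftover attB, cargo, attL, YFP, flank. An attR probe would have no matching junction there.

Next I need to look up the resistance gene. If it is promoterless and follows attB, the backbone separates it from PGK, and I will suggest an independently driven marker for future panels. Either way, I will not infer a route from survival or YFP loss.

Then I need four junction assays, each normalised to the reference gene. PGK/backbone and cargo-end/YFP together identify my leading candidate. PGK/cargo-start with backbone/YFP identifies the full plasmid entering by attB. PGK/cargo-start with cargo-end/YFP identifies a cargo circle that lost its backbone beforehand. Every well gets all four, and parental DNA sets the background.

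Droplet counts will only give me a shortlist. Those clones still need subcloning, sequencing of both junctions, PCR across the internal boundaries, and a copy number Southern using a fragment that continues into the chromosome.

The evidence for this preference is narrow, so I will tally the routes at our own pad. If all n independent targeted clones agree, the one-sided 95% lower bound on that route's frequency among recovered clones is 0.05^(1/n). Sister subclones count only once.

Finally, I must tell the group that their enhancers probably sit beside bacterial DNA. Dropping attL would direct entry through attB, but eliminating the backbone would take a separate Cre or Flp step with its own verification.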